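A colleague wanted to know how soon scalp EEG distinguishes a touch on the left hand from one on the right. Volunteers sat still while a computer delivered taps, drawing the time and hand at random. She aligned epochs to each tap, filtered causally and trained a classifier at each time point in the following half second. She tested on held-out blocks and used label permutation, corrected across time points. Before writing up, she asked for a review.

The analysis is appropriate. Alignment can mislead when we look backward from a self-timed action. Selecting moments that ended in action can then make slow activity seem predictive, which calls for regularly sampled windows and a null model with matching dynamics.

Here the computer chose both time and side, and she decodes what follows the tap. Brain state played no part in selecting the epochs or their labels. She should keep her alignment and permutation test, and report the onset as the time when information about the touched hand becomes detectable.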